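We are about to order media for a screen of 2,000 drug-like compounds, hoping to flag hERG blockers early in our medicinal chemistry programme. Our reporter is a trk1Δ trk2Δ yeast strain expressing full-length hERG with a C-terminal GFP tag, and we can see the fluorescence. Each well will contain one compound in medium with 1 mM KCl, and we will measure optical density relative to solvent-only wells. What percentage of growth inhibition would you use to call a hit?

You can set a cutoff only once you have hERG-dependent growth to inhibit, and 1 mM KCl is roughly five to ten times too low for that. Untreated wells would stall just like fully blocked ones. The tag is unlikely to interfere, but fluorescence does not demonstrate conduction.

1. Hold the order. Rescue has not been consistent across laboratories, so establish it in your own base, with solvent present.
2. Compare thoroughly washed reporter and empty-vector cells at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Start at OD 0.05 and read for four to five days at room temperature.
3. Calculate slopes of ln(blank-corrected OD) versus time. Screen just below empty vector's growth threshold, where the reporter's lead is greatest and reproducible. Expect 5–10 mM, with 7.5 mM as a provisional choice.
4. Treat those two rates as zero and full inhibition, and place your cutoff beyond the scatter of solvent-only wells. Confirm that a known blocker registers.
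5. Retest hits at 100 mM, where continued inhibition points to general toxicity.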